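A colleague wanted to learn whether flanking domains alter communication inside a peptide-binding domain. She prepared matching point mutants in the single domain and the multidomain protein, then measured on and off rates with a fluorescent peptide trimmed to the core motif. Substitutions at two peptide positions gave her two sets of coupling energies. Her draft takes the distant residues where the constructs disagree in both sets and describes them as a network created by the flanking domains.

The draft needs a longer ligand before it can make that attribution. Both sets of energies come from the same trimmed, labeled peptide, so they share whatever its length and dye contribute. Distal couplings that recur in this way can still disappear with an extended peptide of similar affinity, and the constructs may then look much closer.

She should add native flanking sequence and repeat, in both constructs, the cycles she discusses plus some near-zero ones. Each Kd should be koff/kon for a single conformation. The coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], where p, l, w, and pl denote the protein mutant, ligand mutant, wild-type pair, and double mutant. Negative values indicate more than additive weakening.

She should then calculate multidomain minus single-domain coupling at each length, with replicates and propagated errors. Differences that stay above roughly 0.2–0.3 kcal/mol support her interpretation for the ligands tested. Those that fade belong to the short peptide's complex, although fading alone cannot show which map is closer to nature.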